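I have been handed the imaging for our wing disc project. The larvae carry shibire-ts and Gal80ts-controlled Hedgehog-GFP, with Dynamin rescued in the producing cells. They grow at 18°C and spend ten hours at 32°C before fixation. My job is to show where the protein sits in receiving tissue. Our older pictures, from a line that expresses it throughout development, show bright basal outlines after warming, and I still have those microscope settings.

Can I reuse those settings? Those discs held a gradient before endocytosis stopped, so their basal signal could reflect old protein or a larger dose. Mine start expressing as the block begins. I should therefore expect puncta, mostly apical with some basolateral, and no basal buildup. Basal planes would miss much of that. I will collect the full depth, lumen included, at 0.5 µm steps, then choose planes from XZ views, probably apical and subapical ones. The bias is only qualitative, so I will image the older line alongside for comparison.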